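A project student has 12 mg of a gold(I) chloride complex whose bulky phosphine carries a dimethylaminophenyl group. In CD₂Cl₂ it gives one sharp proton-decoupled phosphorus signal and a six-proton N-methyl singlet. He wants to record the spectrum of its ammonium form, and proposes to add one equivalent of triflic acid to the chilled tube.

**1. What is the standard approach, and when does it fail?**

One normally uses a strong acid with a weakly coordinating anion, which can fail when the metal is easily removed. Phosphine–silver chloride complexes are vulnerable because silver is labile and AgCl precipitates, leaving phosphorus to take the proton. Cold HCl can prevent this, apparently by supplying a second chloride to silver.

**2. Should this student change his acid?**

No. His metal is gold, which holds a phosphine much more firmly, and there is no AgCl to precipitate. He should take a cold reference spectrum, add his equivalent of triflic acid and measure again at the same temperature. Switching to HCl would needlessly introduce an anion that hydrogen bonds strongly to the N–H he wants to observe.

**3. What would show that it worked?**

He should find a new downfield N–H resonance and a downfield shift of the N-methyl signal, with ¹H–¹⁵N HSQC confirming the site. Phosphorus should remain in the coordinated region without a large one-bond proton coupling. A singlet is normal, since gold produces no resolved splitting.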